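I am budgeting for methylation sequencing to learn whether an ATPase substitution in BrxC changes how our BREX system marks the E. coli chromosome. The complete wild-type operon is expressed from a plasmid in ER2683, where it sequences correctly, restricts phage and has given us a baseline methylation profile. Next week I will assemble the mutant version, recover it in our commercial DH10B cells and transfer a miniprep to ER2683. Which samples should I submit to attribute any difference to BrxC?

Submit replicate mutant, wild-type, brxC-deletion and empty-vector cultures, but build the mutant by transforming the assembly directly into ER2683, which you know maintains the active system. Recovery in DH10B can yield broken BREX operons, and an unnoticed lesion in the methyltransferase gene would look like a requirement for BrxC. Sequence whole plasmids from several colonies before paying for methylomes. If they carry assorted inactivating changes, suspect the host early. Evidence that this extends across operons is thin, so assemble the wild type in parallel and see whether it also comes back damaged.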